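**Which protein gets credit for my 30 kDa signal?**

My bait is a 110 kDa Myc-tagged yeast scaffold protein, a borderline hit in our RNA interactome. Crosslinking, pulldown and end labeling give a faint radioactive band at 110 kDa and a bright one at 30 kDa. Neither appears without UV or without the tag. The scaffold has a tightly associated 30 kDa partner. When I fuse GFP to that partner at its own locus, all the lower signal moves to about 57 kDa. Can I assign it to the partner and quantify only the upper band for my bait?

**Best answer:** Yes, you can. Blaming a co-purifying protein is risky when an unexpected radioactive band is still unidentified. A poorly captured bait may do its binding through a small pool that travels elsewhere in the gel, or it may be clipped in the lysate into a fragment that carries the label. In that situation you would look for a faint Myc species beneath the signal before assigning it.

Your GFP fusion has already identified the band. GFP adds roughly 27 kDa, and the entire signal moved by that amount when you changed only the partner. A piece of the scaffold would have stayed at 30 kDa.

So use the conventional analysis. Annotate the lower band as the co-purifying partner crosslinked to RNA, and leave its counts out of the bait's score. For the scaffold, take the radioactivity at 110 kDa, remove background and divide by the corresponding Myc signal within the linear range. Put the GFP lane in your figure so that readers can see the basis for the assignment.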